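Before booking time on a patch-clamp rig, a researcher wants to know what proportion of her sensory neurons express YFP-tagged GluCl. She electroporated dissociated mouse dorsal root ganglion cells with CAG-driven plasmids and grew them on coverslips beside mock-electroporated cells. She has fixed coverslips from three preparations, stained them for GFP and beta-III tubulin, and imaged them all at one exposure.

Start from what the camera records. A neuron's intensity is I = B + kP, where B is background, P is the amount of tagged protein and k is the signal per unit of protein. A threshold sorts cells well when kP in expressing neurons is large compared with the spread of B.

That condition can fail in ganglia after intrathecal AAV delivery, where tagged GluCl may be so sparse that counting calls for hybridisation to its mRNA. These neurons, however, received plasmid in culture, where the same fusion proteins are readily visible. The ordinary immunofluorescence count therefore applies.

Mock-treated neurons have P = 0, so their intensities give the distribution of B. Place the threshold just beyond its upper tail. Outline cell bodies in the tubulin channel, so that GFP brightness does not influence selection, and measure each one. If n of N neurons exceed the threshold, the expressing fraction is n/N. Since coverslips from one preparation share an electroporation, calculate one fraction per preparation and report the mean and spread of the three.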